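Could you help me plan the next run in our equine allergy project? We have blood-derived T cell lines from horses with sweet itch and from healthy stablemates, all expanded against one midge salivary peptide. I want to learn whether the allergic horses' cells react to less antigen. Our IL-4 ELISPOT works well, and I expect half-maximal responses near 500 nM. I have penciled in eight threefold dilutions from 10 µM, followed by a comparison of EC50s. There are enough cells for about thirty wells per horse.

The most useful change is to move some wells to much lower doses. Your series ends near 5 nM, and each of your lines is a blend of clones. Suppose one responder in ten had a midpoint of 0.5 nM and the others sat at 500 nM. The line's EC50 would still be about 400 nM, and the best sign of those sensitive cells would be a low shelf of spots extending beyond your last dilution.

First, harvest all lines at an equivalent point, such as their first doubling, and verify that peptide-specific cells are about equally common.

Second, test 10 µM, 3 µM, 1 µM, 300 nM, 100 nM, 30 nM, 10 nM, 1 nM, 100 pM and 10 pM. Duplicates plus four wells without peptide will take 24 wells. Pilot this at 30,000 cells per well. Add cells if a few percent of the top response would be undetectable, and add dilutions if 10 pM still scores.

Third, write down your rule before counting. A dose scores when its mean, with nothing subtracted, reaches twice background and exceeds it by about five spots. Each horse's endpoint is the weakest dose in its unbroken run of scoring doses.

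Fourth, compare allergic and healthy endpoints using Mann–Whitney, giving equal rank to horses that score all the way down. Keep EC50 as supporting information, and look at the actual points, since a fitted sigmoid can erase the shelf.

Fifth, make sure that the allergic horses aren't simply making more spots. A response twice as large can shift the endpoint about twofold at identical avidity. Divide each curve by its peak, see whether the shelf is still there, and confirm that the groups have similar backgrounds.

Finally, rerun a few horses, and titrate a matching tetramer if one exists. The support for this strategy is sparse and comes from human cells, so your lines may have no shelf. If their whole curves shift in parallel, EC50 will serve well.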